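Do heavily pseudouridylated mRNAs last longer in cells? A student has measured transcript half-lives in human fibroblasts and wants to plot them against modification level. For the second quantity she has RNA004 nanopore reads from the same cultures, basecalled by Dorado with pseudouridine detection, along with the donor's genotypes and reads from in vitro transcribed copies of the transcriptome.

Her plot needs a measure that tracks the modified fraction, θ. Suppose Dorado flags modified molecules with probability s and unmodified ones with probability f. The expected flagged fraction is

m = θs + (1 − θ)f, so m − f = θ(s − f).

When s is near one and f is small, m − f approximates θ.

U-to-C mismatch instead scales with the chance that pseudouridine is miscalled, which on RNA004 is often tiny. Filtering on mismatch would make heavily modified transcripts look unmodified, distorting the half-life relationship. Adding C calls would import variants and mismapping.

She should therefore exclude variants and calculate m as modified/(modified + canonical), using at least 20 reference-matching, classified reads. She takes f from the same centred 9-mer in her identically processed unmodified RNA. Sites with m − f of at least 20% enter the plot, and only independently supported ones count as high confidence.

Accuracy at partial occupancy is unestablished, and laboratories' findings are mixed. Check known mixtures of modified and unmodified oligonucleotides before trusting the slope.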